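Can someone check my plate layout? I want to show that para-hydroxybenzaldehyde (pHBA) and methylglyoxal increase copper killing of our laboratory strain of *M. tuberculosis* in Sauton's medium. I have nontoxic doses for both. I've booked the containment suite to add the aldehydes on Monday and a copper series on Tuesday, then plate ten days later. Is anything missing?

Pretreating with everything is the usual choice, but timing can reverse an aldehyde's effect. Expect Monday's methylglyoxal to leave more survivors than copper alone. Add it freshly diluted on Tuesday, with the copper. Keep pHBA on Monday, because it sensitizes with a 24-hour lead and appears protective when added simultaneously.

Evidence for the protective effects is thin, so check by running both timings for each compound, with equally aged untreated, copper-only and aldehyde-only wells. Plate undiluted through 10⁻⁶ to catch either direction, and report each result with its schedule.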